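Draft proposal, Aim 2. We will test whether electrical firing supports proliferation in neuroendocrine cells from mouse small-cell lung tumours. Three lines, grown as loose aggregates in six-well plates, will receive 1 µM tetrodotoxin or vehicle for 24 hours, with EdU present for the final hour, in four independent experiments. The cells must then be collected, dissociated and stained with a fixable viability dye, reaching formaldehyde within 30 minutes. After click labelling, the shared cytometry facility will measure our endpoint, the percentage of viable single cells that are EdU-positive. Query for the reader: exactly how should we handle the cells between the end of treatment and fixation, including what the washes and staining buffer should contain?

Tetrodotoxin comes off sodium channels within seconds to minutes, so firing could resume during the washes. I need to know whether that could change what I count. The endpoint is EdU already built covalently into DNA, and renewed firing cannot remove it. To add positives, cells would have to enter S phase and incorporate appreciable label after the EdU has been withdrawn. A proliferative response takes hours, while I have under 30 minutes, mostly cold, with a dwindling precursor pool. Toxin in the buffers would buy me nothing.

Could residual intracellular EdU matter by itself? With a cycle of roughly a day or two, well under 1% of cells would enter S phase during five warm minutes of dissociation, and this happens in both arms. Cells already replicating have had up to an hour to become positive.

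Selective loss seems more relevant to the handling. These aggregates float, so aspirating the medium would discard much of the sample, and I should collect the whole well. They are also loose, so brief Accutase and gentle pipetting should release single cells without much death. The viability and singlet gates deal with the remainder.

The dye reacts with amines, and serum or BSA would supply enough to consume it, so staining belongs in plain PBS. Three three-minute spins, five minutes of dissociation and ten of staining total 24 minutes, which fits with reagents ready.

I would collect each whole well, pellet, dissociate in Accutase for five minutes, dilute generously with cold PBS and pellet again. Stain for ten minutes on ice with viability dye in protein-free PBS, wash in cold PBS with 1% BSA, and resuspend for fixation in 4% formaldehyde. I am confident that no wash or staining buffer needs tetrodotoxin or EdU.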